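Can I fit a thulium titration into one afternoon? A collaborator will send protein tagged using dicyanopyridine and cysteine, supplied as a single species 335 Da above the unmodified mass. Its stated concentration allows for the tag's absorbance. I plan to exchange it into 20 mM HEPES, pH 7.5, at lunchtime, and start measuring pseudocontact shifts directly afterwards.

Overdosing the metal through an inflated protein concentration is the familiar risk, but the absorbance correction deals with it.

Low salt and a tight schedule also catch my eye, because reactions of charged partners can crawl at low ionic strength, possibly from repulsion. Cysteine's condensation onto this tag is salt-dependent, and moving to NMR buffer too early leaves an unfinished metal site.

That requires a nitrile still waiting to react. Here, 335 Da is 127 for the pyridine plus twice 104 for cysteine, so both are already converted. There is no remaining step for the buffer to slow.

One afternoon it is. I'll exchange as planned, titrate to about 0.6 thulium ions per tag, and record the spectra.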